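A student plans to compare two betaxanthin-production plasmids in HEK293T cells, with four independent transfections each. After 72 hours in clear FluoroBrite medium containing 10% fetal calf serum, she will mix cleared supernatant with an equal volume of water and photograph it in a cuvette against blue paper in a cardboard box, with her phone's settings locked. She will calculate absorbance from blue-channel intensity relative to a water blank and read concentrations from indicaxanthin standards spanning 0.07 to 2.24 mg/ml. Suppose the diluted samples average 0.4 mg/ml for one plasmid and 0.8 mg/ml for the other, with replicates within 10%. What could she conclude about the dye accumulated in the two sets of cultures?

The water blank leaves the medium's own colour in the reading, so I would check that first. FluoroBrite has no phenol red, but serum is faintly yellow. After dilution it is only 5%, which should contribute roughly a few hundredths of an absorbance unit, small beside a clearly yellow sample. It also adds about equally to both sets, which shrinks their ratio. Even a background equivalent to the lowest standard would only turn 0.8 versus 0.4 into 0.73 versus 0.33, or 2.2-fold. Spent medium from mock-transfected cells would be a better blank, but it would not change the ranking.

The other handling steps do little to the dye. Clearing removes scattering cells, water dilutes both sets equally while leaving them buffered, and brief photography should cause negligible bleaching. The paper, cuvette and phone response are shared with the standards, so calibration accounts for them.

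The label on the standard deserves more attention. Pure indicaxanthin at 0.4 mg/ml is about 1.3 mM and would have a peak absorbance of roughly 60 over one centimetre. The implied culture concentrations also far exceed what the medium's roughly 0.4 mM tyrosine could supply. If this range gives a usable calibration curve, the weights probably refer to an extract or diluted pigment preparation. That matters greatly for absolute yield, but a common purity factor cancels from the ratio.

She could conclude that cultures given the second plasmid accumulated about twice as much betaxanthin in their medium over 72 hours, a difference well beyond the replicate spread. Correcting for dilution gives about 1.6 versus 0.8 mg/ml in equivalents of her standard. She should check its pigment content spectrophotometrically before quoting those figures as masses of pure dye.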